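A physiologist warming mice to mimic fever would naturally expect one chamber setting to suit every strain. Yet the setting established for C57BL/6J mice overheats C58/J mice, possibly because their hyperactivity adds heat of its own.

Similarly, someone sequencing a bird virus might budget reads from a culture-adapted control. Field isolates given the same basic cleanup yield a far smaller viral share, perhaps because they contain less virus. Both workers take a number that describes the reference material and treat it as a property of the method.

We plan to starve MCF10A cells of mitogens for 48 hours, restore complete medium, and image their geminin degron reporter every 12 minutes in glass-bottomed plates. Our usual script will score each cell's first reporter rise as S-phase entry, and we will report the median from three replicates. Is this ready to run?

The script also carries a number over from reference material: a lag of zero between reporter onset and replication. Cycling cells, where that roughly holds, are our standard mouse or adapted control, and released cells are the newcomers. The analogy cannot tell us their lag, but limited evidence in starved MCF10A puts detectable EdU incorporation about an hour after onset, for reasons still unproven. The script would call entry that much too early, so add an offset measured for this condition.

1. Film released and cycling wells with the same onset detector.
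2. While many cells are entering S phase, pulse EdU for 10–15 minutes and fix immediately.
3. Match cells to traces and bin by time since onset, with over 50 cells per 20–30 minute bin.
4. Find when median EdU rises and stays above G1 background. This delay should be near zero in cycling wells.
5. Add the released wells' delay to their onset times.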